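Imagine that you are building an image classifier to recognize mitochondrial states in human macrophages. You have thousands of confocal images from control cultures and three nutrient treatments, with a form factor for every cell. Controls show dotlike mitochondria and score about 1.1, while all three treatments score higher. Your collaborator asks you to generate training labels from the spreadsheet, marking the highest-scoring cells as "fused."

Those labels could teach your classifier to call fragmentation fusion. Dots begin near the bottom of the scale, perimeter²/(4π × area), so a fission bud can lift their score. How commonly that happens is uncertain, so check each treatment first. Obtain electron micrographs at the matching time, measure the longest dimension of roughly 100–150 mitochondria per condition across donors, and compare the distributions with controls. Smaller profiles support labeling a treatment "fragmented," and longer profiles with continuous tubules support "elongated." Without size data, your only defensible label is "less circular."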